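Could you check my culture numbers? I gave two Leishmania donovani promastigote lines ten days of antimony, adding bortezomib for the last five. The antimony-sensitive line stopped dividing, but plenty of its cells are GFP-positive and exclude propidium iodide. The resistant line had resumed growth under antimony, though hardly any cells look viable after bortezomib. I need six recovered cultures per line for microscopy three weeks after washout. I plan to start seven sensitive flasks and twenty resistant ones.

These readings arise because arrested cells can keep intact membranes and old GFP after losing the ability to divide. Meanwhile, a few competent cells, barely detectable by staining, can refill a flask. Your allocation may therefore be backwards.

Pilot regrowth for both lines on this exact schedule, including antimony-only controls. Record absolute viable counts, wash independent cultures, and inspect them weekly for motile, multiplying cells. Estimate p as the fraction regrown by day 21, with a binomial interval. Then choose n so that P[Binomial(n, p) ≥ 6] reaches your required confidence.

If you cannot wait, provisionally assume 20–25% recovery for the sensitive line and about 90% for the resistant one. At p = 0.25, start 35 flasks for 90% confidence or 40 for 95%. At p = 0.9, eight suffice. These rates rest on thin evidence, so recalculate with lower values too.

Confirm that controls regrow and that positives survive passage. Keep negative flasks for several more weeks, and report them as showing no regrowth by a stated day.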